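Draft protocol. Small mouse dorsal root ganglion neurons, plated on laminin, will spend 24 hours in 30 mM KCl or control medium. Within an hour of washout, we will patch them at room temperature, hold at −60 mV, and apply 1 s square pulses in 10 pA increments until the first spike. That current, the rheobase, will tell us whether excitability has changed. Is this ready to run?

Comments. Each cell has to succeed only once, under favourable conditions. A test that needs just part of a system's capacity can stay normal while much of the rest disappears. Honeybees trained on an odour blend can respond equally to its components at training strength, probably because even a weak memory suffices. Dilution reveals the differences.

Your favourable condition is the abrupt onset, which probably triggers a spike before sodium channels inactivate, even when sodium current is reduced. You could therefore report no change in neurons that have become much less excitable.

After this treatment, rheobase measured with slow ramps rises, while step rheobase often barely moves. The inactivation that makes people avoid ramps is probably what exposes the loss. Amend the draft before starting:

1. Give every cell both steps and 1 s ramps, raising the ramp peak by 10 pA until firing is reliable or you reach 1 nA.
2. Keep cells that fire to steps but never to ramps, recording their ramp rheobase as above 1 nA. Report the fraction responding.
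3. Count spikes at one, two, three and four times step rheobase.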